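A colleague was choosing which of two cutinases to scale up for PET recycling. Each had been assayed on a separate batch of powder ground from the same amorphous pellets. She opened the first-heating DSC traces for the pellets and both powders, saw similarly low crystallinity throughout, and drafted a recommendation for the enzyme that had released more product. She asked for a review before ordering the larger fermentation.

Only mobile amorphous PET contributes to the heat-capacity step at the glass transition. Grinding can turn it into less digestible rigid amorphous material without raising crystallinity, so her losing enzyme may simply have received tougher powder. For each trace, she should divide the step height (W/g) by the heating rate (K/s) to get ΔCp, then calculate mobile fraction = ΔCp/(0.405 J/(g·K)) and rigid fraction = 1 − crystallinity − mobile fraction. Unless both powders match the pellets within uncertainty, she should retest both enzymes on one batch that does.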